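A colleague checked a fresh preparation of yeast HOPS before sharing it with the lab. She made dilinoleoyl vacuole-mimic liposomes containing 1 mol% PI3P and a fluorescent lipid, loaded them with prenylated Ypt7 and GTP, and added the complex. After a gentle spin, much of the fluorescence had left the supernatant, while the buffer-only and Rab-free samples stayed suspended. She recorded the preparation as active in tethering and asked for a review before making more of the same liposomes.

Her conclusion is sound, and she can keep her recipe.

The customary 1–2 mol% PI3P becomes a problem when these liposomes are borrowed for yeast CORVET and its Rab, Vps21. That complex needs about 10 mol% PI3P, added at the expense of PC in the full dilinoleoyl vacuole-mimic background, and can look inactive on the standard mixture. Her protein, however, is HOPS with Ypt7. HOPS tethers Rab-loaded liposomes across a range of compositions, so there is no reason to buy extra PI3P or repeat the check on different membranes.

She should finish the analysis in the usual way. For each tube, she should divide the supernatant fluorescence after the spin by the fluorescence before it, then subtract that ratio from one. This tethered fraction belongs in her record alongside both controls. The buffer-only sample shows that the liposomes do not sediment appreciably without HOPS, and the Rab-free sample shows that clustering depends on Ypt7.

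She can share the preparation for tethering work and make the next batch of liposomes as planned.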